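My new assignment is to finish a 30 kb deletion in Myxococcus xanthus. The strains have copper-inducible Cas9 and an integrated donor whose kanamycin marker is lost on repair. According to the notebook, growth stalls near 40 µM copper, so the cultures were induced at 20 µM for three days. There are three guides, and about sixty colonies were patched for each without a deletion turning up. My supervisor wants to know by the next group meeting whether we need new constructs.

I cannot condemn these constructs yet. Sixty negative colonies only place a frequency below about 5%, and only at that copper dose. More importantly, 40 µM is the limit for growing with Cas9 continuously present. Cells can survive a much higher dose for one generation, and the extra Cas9 may be what these guides need.

Five times the arresting level is 200 µM, comfortably below the roughly 500 µM that wild type tolerates. I will grow the strains for about 48 hours at 30 °C with selection and no added copper. After washing, they get four hours at 200 µM in fresh medium without kanamycin. Then I will plate them in soft agar without copper or kanamycin and wait five to seven days.

I will patch about 300 colonies per guide with and without kanamycin, enough to give a 95% chance of finding a 1% event. Sensitive colonies go to PCR from outside the arms and sequencing.

These settings are not proven optima, so I will track survival and include uninduced and 20 µM controls. New constructs come only if the pulse fails too.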